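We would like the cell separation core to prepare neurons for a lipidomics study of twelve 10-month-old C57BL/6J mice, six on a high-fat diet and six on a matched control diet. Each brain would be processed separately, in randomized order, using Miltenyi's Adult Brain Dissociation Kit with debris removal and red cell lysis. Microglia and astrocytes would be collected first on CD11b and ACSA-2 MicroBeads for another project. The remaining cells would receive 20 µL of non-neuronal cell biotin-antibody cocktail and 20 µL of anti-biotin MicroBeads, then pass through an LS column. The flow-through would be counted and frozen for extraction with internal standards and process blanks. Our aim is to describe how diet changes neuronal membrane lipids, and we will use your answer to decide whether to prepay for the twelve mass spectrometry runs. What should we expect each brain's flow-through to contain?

The flow-through is defined by what fails to bind the beads, so its contents depend on what comes through dissociation. At ten months, neurons have long, entangled processes that tear off during digestion and mechanical disruption. I would expect many large projection neurons to die and the survivors to be mostly bare cell bodies. If the cerebellum and olfactory bulbs are included, small granule neurons are likely to be heavily overrepresented. Most axonal, dendritic and synaptic membrane will probably leave with the debris.

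I am less worried about reagent capacity. Twenty microliters is the usual amount for up to ten million cells, and the earlier selections reduce the load. But those selections also add handling time for injured neurons, and depletion is never complete. With few neurons remaining, even modest numbers of escaping oligodendrocytes, vascular cells, and ependymal or choroid plexus cells could make up much of the fraction, though results are mixed across labs, with some reporting high purity and much larger yields.

Unlabeled myelin fragments, resealed nerve terminals and free nuclei can also pass through the column. A cell count would miss much of this material, while the extraction would recover its lipids. Myelin is so rich in lipid that a little could outweigh the contribution from many small cell bodies.

Your randomization handles processing order, and the standards and blanks handle extraction losses and background. None of them identifies which cells supplied a lipid. If the diet changes neuronal fragility or myelin carryover, you could see a reproducible difference without any change in neuronal membranes.

I therefore expect a small, variable yield of damaged or stripped neurons, biased toward small types, among residual non-neuronal cells and membrane fragments. I cannot predict the proportions, and neurons may be a minority, but I am fairly confident that this will not represent the brain's neuronal membranes.

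I would not prepay. Put one spare, age-matched brain through the exact sequence, count intact cells positive for a neuronal marker such as NeuN, and run one extract to look for myelin-associated galactosylceramides and sulfatides. Even a clean result would support only a narrower study of recoverable neuronal cell bodies.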